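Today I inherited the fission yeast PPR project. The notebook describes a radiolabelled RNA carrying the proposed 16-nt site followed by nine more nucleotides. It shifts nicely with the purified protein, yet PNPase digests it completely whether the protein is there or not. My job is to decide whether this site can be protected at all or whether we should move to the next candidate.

I cannot drop the site on this evidence. Those nine nucleotides may let PNPase get going and push the protein off, leaving the same empty lane as no binding would.

My priority is a new RNA whose 3′ hydroxyl lies at the last base of the complete site, or one base later. I'll give trace RNA 20 minutes on ice with about 1 µg protein in 15 µL. Digestion then takes 30 minutes at 25°C with 0.2 µg PNPase, 2 mM magnesium and 2 mM phosphate.

With nothing to trim, my readout is intact RNA divided by intact RNA in the protein-only lane. Partial survival counts if it grows with dose and disappears with BSA or a matched nonbinding RNA. If nothing survives, I'll check that the new oligo still shifts. Finding the protein's edge is a later job for Dis3 and a tailed substrate.

Displacement is only an inference, and labs differ on whether tails matter. Running the old RNA beside the new one will show whether ours does.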